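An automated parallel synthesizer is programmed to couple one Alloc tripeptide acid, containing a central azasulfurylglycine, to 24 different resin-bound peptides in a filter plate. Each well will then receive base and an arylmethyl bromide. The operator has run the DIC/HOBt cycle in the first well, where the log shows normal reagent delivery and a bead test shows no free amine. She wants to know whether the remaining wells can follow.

**Does the first well demonstrate success?**

No. Whatever equipment is used, this fragment can split on activation and attach mostly its N-terminal residue, which also consumes the amines.

**What should she load instead?**

She needs the Alloc fragment with Fmoc on its sulfonyl-bound hydrazide nitrogen, installed with Fmoc-OSu before tert-butyl ester cleavage. The program should couple, cap, remove Fmoc with piperidine, and only then alkylate.

**How should she verify it?**

She should look for the full-length mass in cleaved samples by LC-MS, since behavior beyond one peptide family is uncertain.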